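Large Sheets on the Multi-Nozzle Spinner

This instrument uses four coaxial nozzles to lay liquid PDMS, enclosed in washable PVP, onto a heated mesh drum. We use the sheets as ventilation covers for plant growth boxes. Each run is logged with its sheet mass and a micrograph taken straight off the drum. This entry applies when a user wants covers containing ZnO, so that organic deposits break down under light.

1. Fill every shell reservoir with particle-free PVP. ZnO added here can turn the washed sheet into a film that barely passes air, even with only about 1 wt% left. The logged micrograph would look normal because the shell supports the core.
2. Collect at 100 °C and cure there for 24 hours, so the silicone sets before particles touch it.
3. Rinse in ethanol three times to uncover the silicone.
4. Submerge the supported sheet in ZnO in isopropanol at 0.1–0.35 mg/mL, supplying 4–14% of the sheet's mass. Much larger doses cause clumping. Bath volume equals ZnO mass divided by concentration.
5. Apply 365 nm light at 5 mW/cm² for two hours to anchor the particles, then rinse and dry.
6. Measure airflow and look for merged fibers, because a sealed sheet can still be photocatalytic. Include several plain sheets, since spinning alone causes considerable variation.

These settings rest on limited evidence, so verify them on a small piece before treating a whole sheet.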